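Anyone studying feelings of unreality might take a quiet nature film to be the safest possible control. Yet volunteers who watch one alone in low light grow more detached, possibly through passive immersion. A technique designed to cause detachment then seems feeble beside it.

Sleep researchers can be caught out too. Fitting narcoleptic mice with a tube into the brainstem and infusing drug-free liquid can nearly stop their sudden collapses, perhaps because of stress. Hardly anything remains for a drug to prevent. In each case, the dummy procedure delivers some of the result being sought.

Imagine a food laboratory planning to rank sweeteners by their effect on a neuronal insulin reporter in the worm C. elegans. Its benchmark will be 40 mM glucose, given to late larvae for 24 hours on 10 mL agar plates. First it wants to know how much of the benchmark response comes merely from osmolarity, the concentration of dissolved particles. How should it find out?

It needs a dummy, and whatever that dummy does will be struck from glucose's account. The elegant choice seems to be L-glucose, the mirror image of ordinary D-glucose, which worms do not metabolize. But like the film and the infusion, it is active: it dims this reporter too. The laboratory could discard a sound benchmark as an osmotic artifact.

The mirror image can test whether metabolism matters, but osmolarity needs a separate control. Sorbitol, a sugar alcohol, leaves this reporter essentially unchanged at the same concentration. From the first experiment, plates should receive 400 µL of water or of 1 M D-glucose, L-glucose or sorbitol, with each glucose compared directly against sorbitol. The response should be called osmotic only to the extent that sorbitol reproduces it.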